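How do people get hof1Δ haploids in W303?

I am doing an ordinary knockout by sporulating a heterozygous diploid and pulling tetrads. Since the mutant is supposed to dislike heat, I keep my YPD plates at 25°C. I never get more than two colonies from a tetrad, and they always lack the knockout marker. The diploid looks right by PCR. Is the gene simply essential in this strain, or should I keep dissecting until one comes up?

Change your plates to synthetic complete with glucose. YPD seems like the kindest thing to give a sick strain, but W303 hof1Δ spores die on it at 25°C, while most will grow on synthetic medium in the same incubator. Your tetrads show death under one condition, which doesn't establish that the gene is essential. Extra adenine won't fix YPD, and cooling it rescues only some spores.

1. For each litre of plates, use 20 g glucose, 20 g agar, 6.7 g yeast nitrogen base with ammonium sulfate and a complete supplement mix. Make sure it covers W303's requirements for tryptophan, histidine, adenine, leucine and uracil. Leave out selection so you can see the wild-type sisters.

2. Do your normal digestion and pull the tetrads straight onto those plates.

3. Keep them at 25°C or a little cooler, because 30°C is too warm even on synthetic medium. Budget four to seven days, but go by the colonies. The mutants will be the small ones.

4. Stay on synthetic medium at that temperature whenever you patch, score markers, cross or grow cultures for stocks. It is easy to start a YPD overnight out of habit, and even established mutants barely grow in it.

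5. Divide your mutant colony count by your wild-type count. You are aiming for about one. If it is much lower, spread tetrads from a single sporulation across rich and synthetic plates, each at 25°C and at a cooler temperature, and adopt whichever gives the best ratio.

6. Freeze several independent, ordinarily small mutants right away. A surprisingly healthy one may have adapted or picked up a suppressor.

Nobody knows why the medium has this effect, and the evidence covers just this gene in this background. With another sick mutant, run the comparison in step 5, and stick with YPD wherever it already works.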